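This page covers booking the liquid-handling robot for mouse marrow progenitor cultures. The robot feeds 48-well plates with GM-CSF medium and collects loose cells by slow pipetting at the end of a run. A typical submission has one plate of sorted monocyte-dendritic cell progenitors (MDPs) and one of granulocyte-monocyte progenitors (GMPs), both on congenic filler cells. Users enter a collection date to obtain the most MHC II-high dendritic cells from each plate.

1. Book three weeks for the GMP plate, with collection provisionally on days 16–21. Its dendritic cells, mostly CD32b-positive, peak beyond day 14, so a standard run with two extra days ends too soon.
2. Collect the MDP plate separately around day 7, because that lineage has peaked by then.
3. Program half-medium changes every three to four days to sustain the longer run.
4. On first use, count donor dendritic cells in replicate wells on days 7, 14, 17 and 21, because the schedule has support from only one laboratory.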